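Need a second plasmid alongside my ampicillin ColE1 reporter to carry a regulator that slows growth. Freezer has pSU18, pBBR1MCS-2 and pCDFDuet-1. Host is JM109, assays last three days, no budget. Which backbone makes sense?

I'd use pSU18. Its p15A origin is compatible with ColE1, chloramphenicol selection holds up well over three days, and its modest copy number should limit the burden. Its lac promoter can be restrained by the lacIq in JM109, although it will still leak.

Clone and grow starters with 0.2 to 0.4% glucose, and titrate IPTG to the lowest level that gives a response. Use about 10 µg/mL chloramphenicol from transformation onwards, checking that it stops untransformed JM109. With some burdensome inserts, 25 µg/mL or more selects plasmids that have gained the host's IS10 just upstream of cat, probably because it boosts resistance. JM109 carries lacIq on its F′, so take the host from minimal glucose agar with thiamine to make sure it has kept it.

pBBR1MCS-2 is a good second choice, being compatible and kanamycin resistant, and is better if chloramphenicol affects your readout or you'll later move into another species. pCDFDuet-1 is compatible too, but has a higher copy number and T7 promoters, so in plain JM109 you'd need to supply another promoter.

The main risk over three days is that cells which inactivate the regulator will take over. Start each assay from fresh double transformants, run at least three independent colonies beside an empty pSU18 control, and distrust any culture that suddenly speeds up. Digest its plasmids beside the originals, where a pSU18 backbone 1.3 kb too large suggests IS10. Ampicillin is also destroyed quickly, so dilute into fresh selective medium daily if the assay allows, using carbenicillin if you have some. Plating with and without each antibiotic at the end will show whether both plasmids stayed.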